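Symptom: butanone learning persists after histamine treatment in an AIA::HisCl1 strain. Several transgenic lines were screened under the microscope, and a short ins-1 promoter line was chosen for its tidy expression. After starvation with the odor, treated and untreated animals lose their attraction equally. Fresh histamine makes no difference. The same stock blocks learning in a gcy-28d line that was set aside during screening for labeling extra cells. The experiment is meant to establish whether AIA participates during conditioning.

The usual response is to trust the cleanest line and rule AIA out, but this risks a false negative. Neurons left active can probably compensate for AIA, and a restricted driver may also silence it less completely.

**Remedy:** Retrieve the gcy-28d line and remove the channel from AIA. To do so, coinject equal concentrations of sense and antisense HisCl1 constructs driven by the long ins-1 promoter. Run the resulting animals beside their parent line.

**Assay:** Give food-deprived worms 90 minutes in buffer alone, 1 mM butanone, 10 mM histamine, or both. After three washes, measure chemotaxis on drug-free plates and evaluate the odor-by-histamine interaction by two-way ANOVA. Reject strains that learn poorly without histamine or lose attraction after histamine alone.

**Specificity check:** Double-stranded RNA can travel, so direct the same knockdown against the line's GFP marker and see which cells go dark. The ins-1 promoter may also affect ASI.

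**Interpretation:** Recovery of learning on histamine places AIA in the responsible circuit. It does not show that AIA acts alone or identify its partners.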